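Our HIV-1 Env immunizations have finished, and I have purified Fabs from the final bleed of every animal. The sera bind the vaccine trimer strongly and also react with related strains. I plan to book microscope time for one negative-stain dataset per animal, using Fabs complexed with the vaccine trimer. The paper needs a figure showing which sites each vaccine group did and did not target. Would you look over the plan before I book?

What a polyclonal EM map shows depends on the trimer used to capture the Fabs. The same sample can look blank at a conserved gp41 site on the vaccine trimer and show a bound Fab there on a related one. The reverse happens at variable gp120 sites. Since your figure makes claims about untargeted sites, book two datasets per animal.

Start by choosing the second trimer from the strains your sera recognize. It must be stable, native-like and absent from every immunization, and should preserve the sites you care about. Something near 85% amino acid similarity is sensible, although nobody knows the best distance.

Give each animal two separate binding reactions, one per trimer. Leave 0.5–1 mg Fab with 15 µg trimer overnight and isolate the complexes by size exclusion. Treat all groups alike, including particle numbers, even if a whole group looks convincingly negative at first.

Note the epitopes and any disassembly in each dataset. Then merge each animal's two lists, accepting a site seen in either. Draw three panels showing the vaccine trimer, the related trimer and the merged minimum repertoire. A group difference that appears only in the first panel may reflect which antibodies dominate, so it cannot establish that one vaccine failed to elicit them.

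Reserve some time for follow-up. Evidence for the benefit is sparse, and the proposed causes, fewer strain-specific binders and less trimer breakup, are untested. Remaking the vaccine-trimer complex will help show whether a new site is merely sampling variation. If the related trimer adds sites, consider one more. Map any serum that neutralizes another strain on that strain's trimer, checking assignments with mutant pseudoviruses.

Finally, test the negatives your argument depends on with competition or epitope-mutant binding assays, and define blanks in the legend as "not detected with these probes."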